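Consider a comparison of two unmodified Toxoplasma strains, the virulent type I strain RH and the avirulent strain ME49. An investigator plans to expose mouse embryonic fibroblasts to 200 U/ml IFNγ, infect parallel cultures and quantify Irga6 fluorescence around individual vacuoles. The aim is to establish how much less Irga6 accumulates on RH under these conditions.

The appropriate dose depends on the parasites being compared. When type I ROP18 is expressed as a transgene in CTG, strong induction obscures its effect on Irga6 loading, and the fibroblasts should receive 0.3 U/ml. RH, by contrast, is a native virulent strain, and such strains inhibit loading robustly above 100 U/ml. The planned intensity readout also captures thinning of the coat that simple counts may miss. The investigator should therefore proceed at 200 U/ml, measuring about 40 vacuoles per strain and reporting the proportion positive alongside their intensities.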